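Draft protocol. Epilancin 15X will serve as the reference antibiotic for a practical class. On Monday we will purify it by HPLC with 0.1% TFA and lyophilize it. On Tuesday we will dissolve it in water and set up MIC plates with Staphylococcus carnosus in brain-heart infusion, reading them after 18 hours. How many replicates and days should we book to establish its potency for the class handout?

Comments. All the replicates will descend from one stock of a charged compound, dried straight from its purification solvent. Ions from that solvent stay with the solid and enter every dilution. Replication measures scatter, so it cannot reveal a bias that every plate shares.

In this case the shared passenger is trifluoroacetate, held by the peptide's basic residues. It makes epilancin 15X look much less potent, at concentrations that do nothing to bacteria alone. The mechanism is unknown. Your plates could agree closely and still put too high an MIC on the handout.

Three independent assays are a reasonable start, but book four to five days ahead of them to remove the counterion.

1. Dissolve the dried fractions in 2 mM HCl.
2. Freeze in liquid nitrogen and lyophilize overnight to dryness.
3. Repeat both steps at least twice more.
4. Dissolve in sterile water and measure the concentration, since the salt mass changes and some peptide is lost.
5. Run the replicates from this stock, in twofold dilutions from 20 to 0.01 µM.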